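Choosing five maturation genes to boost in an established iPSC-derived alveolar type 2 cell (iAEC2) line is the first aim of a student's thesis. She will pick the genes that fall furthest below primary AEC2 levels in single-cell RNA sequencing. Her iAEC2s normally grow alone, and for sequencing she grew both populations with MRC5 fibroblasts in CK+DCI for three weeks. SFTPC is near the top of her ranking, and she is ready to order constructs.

1. Should she order them?

She should wait. MRC5 lowers iAEC2 SFTPC within a week and produces KRT17-positive transitional cells, so her ranking may reflect deficits that coculture created.

2. Which data should guide her choice?

She should rerank using feeder-free iAEC2s grown for about seven days and primary cocultures grown for about 21, captured together at similar confluence.

3. What remains uncertain?

Feeders and culture length could still influence the ranking. The fibroblast response is also documented only narrowly, so she should compare both markers after a week with and without feeders.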